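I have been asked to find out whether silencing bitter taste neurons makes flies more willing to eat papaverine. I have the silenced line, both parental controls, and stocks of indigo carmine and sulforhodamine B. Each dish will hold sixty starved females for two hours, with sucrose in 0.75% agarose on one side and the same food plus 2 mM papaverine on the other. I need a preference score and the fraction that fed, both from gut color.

My first instinct is to reverse the dyes on half the dishes and average. But papaverine makes indigo carmine less visible over time. With papaverine in blue, I could score its exclusive feeders as empty and mixed feeders as red. I would overstate avoidance and undercount feeding, and averaging would only halve the error. Even an indifferent silenced line could appear to avoid it.

So every test dish, for all three genotypes, gets 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in the plain sucrose. I will alternate sides only.

That leaves dye preference uncanceled, so each genotype also needs dishes of red sucrose against blue sucrose. I will feed each dyed food alone and dissect guts to confirm detection.

My score is (red − blue)/(red + blue + purple), with negative values meaning avoidance. I will report colored flies over all flies separately, requiring 50% per dish.

The fading is only a qualitative observation, so I have no correction factor to fall back on.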